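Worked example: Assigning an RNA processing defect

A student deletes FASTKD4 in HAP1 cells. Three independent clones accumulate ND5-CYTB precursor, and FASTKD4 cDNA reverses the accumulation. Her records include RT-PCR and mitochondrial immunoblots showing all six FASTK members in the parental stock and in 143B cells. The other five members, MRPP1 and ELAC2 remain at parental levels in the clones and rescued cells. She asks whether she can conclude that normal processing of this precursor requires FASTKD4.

She can. A knockout may mislead when the parent already lacks the target or a relative, or when editing changes a relative's abundance. Some HAP1 stocks lack FASTKD2, although findings vary between laboratories, which is why you should check your own against an expressing line. Here, the parent expresses the whole family and the remaining members hold steady after editing. The usual interpretation therefore applies. On the strength of the independent clones and rescue, she should report that FASTKD4 is required for normal ND5-CYTB processing in these cells.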